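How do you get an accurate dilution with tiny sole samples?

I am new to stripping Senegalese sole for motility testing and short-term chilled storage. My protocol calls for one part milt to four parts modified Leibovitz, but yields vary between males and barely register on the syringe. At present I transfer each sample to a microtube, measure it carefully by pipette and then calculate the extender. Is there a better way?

Dilute first and do the arithmetic afterwards. An exact ratio can be recovered later, but lost motility cannot. Stripped sole milt nearly always includes urine, however clean it looks, and this probably activates the sperm while you are pipetting. Just a few minutes leaves you with a weaker sample that also keeps less well.

Take your lowest likely yield and load four times that volume of extender into the syringe, with the liquid at the opening. Pull each drop into it as the drop appears and mix gently. Include the drops with visible urine, since they hold usable sperm.

Now use your pipette. If the preload is P and the total is T, milt volume is M = T − P, and the extender still needed is 4M − P. Suppose you loaded 80 µL and finish with 125 µL. You have 45 µL of milt and should add 100 µL. If the answer is negative, add nothing and record the dilution factor, T/M.

Store at 4°C, use it soon, and let a seawater motility test decide what gets discarded.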